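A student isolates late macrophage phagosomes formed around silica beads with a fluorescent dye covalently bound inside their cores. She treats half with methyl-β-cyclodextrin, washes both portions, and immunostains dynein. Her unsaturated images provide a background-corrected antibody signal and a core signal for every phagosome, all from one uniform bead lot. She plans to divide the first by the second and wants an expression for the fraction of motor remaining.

A normalized signal depends on the survival of its reference as much as on that of its target. Let an untreated phagosome carry D units of dynein and R units of reference, detected with sensitivities a and b. Its ratio is aD/(bR).

If treatment leaves fractions d and r, that becomes adD/(brR). With identical staining and acquisition, dividing treated by untreated cancels everything except Q = d/r.

A membrane protein can make r troublesome. Cholesterol depletion leaves late phagosomes with approximately half their Rab7 and flotillin, while dynein disperses without detaching. Using either protein gives Q = 1/0.5 = 2 with no motor gained, and transport may fail with none lost. Reports of this retention are mixed, so d should be measured in each system.

Here the reference is bonded inside silica, beyond the reach of cyclodextrin. Thus r = 1 and Q = d, and her planned calculation supplies that measurement. She should average the antibody-to-core ratios within each condition, divide treated by untreated, and repeat across independent preparations.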